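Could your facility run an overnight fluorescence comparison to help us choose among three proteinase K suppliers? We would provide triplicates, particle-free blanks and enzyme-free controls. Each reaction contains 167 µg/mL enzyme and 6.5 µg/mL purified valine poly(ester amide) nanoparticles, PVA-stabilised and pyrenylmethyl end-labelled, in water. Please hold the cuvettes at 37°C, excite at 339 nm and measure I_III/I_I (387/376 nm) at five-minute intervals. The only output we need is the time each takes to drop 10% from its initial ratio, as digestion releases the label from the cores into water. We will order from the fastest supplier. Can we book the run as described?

A prompt 10% fall could reflect spontaneous hydrolysis or label leakage at 37°C, but the enzyme-free controls would show either. Fluorescence from the enzyme preparations is covered by the particle-free blanks, and protein absorbs little at 339 nm. Lamp drift and simple bleaching largely cancel in a ratio. Salts supplied with each enzyme could shift the pH of unbuffered water, although that is a fair part of the comparison if the products will be used this way.

A flat or slowly falling trace is more troublesome, because it could accompany complete digestion. The ratio reports the label's surroundings, and cleavage does not guarantee that those become aqueous. Pyrene attached to valine-rich fragments remains hydrophobic, and it would emerge into a solution containing about 26 times as much enzyme as particle by mass, along with PVA. It could bind to either, or cluster with other fragments, leaving the ratio unchanged or even raising it. Substituted pyrenes also tend to respond less to polarity than pyrene itself, so a 10% fall may exceed the available range.

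Neither control tests this, since one lacks label and the other lacks digestion. Moreover, preparations differing in protein impurities or additives could retain the released label to different degrees. The first to cross the threshold might then be the one that binds it least, and a table of crossing times alone would conceal the difference. Binding is not certain at these low concentrations, but the purchase rests entirely on its being negligible.

The full run should wait for one small trial. Digest particles overnight with each supplier's enzyme under the stated conditions, recording spectra before and after, and confirm breakdown independently by size-exclusion chromatography of the dried, redissolved samples. If confirmed digestion lowers the ratio by well over 10%, and comparably for all three, book the run as described. If it does not, drop the ratio and rank the suppliers by loss of intact polymer in timed samples.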